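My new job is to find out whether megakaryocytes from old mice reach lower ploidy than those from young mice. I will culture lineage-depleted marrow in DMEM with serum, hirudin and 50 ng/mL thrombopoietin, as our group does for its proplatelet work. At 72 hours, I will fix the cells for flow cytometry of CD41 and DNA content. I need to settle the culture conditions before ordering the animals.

Most people would simply use the group's usual medium, and I can see only one reason to hesitate. When mature mouse megakaryocytes are enriched and cultured for another day to make proplatelets, leaving them in serum lowers the number that do so in at least some cultures. That finding varies among laboratories, so for such an assay I would compare counts and survival in both media before choosing.

My cells, though, are fixed at 72 hours. They never enter that extra day, and I am measuring DNA content. Even people who withdraw serum for proplatelet assays keep it throughout maturation, which is my entire experiment. Taking it out would change the conditions under which ploidy develops, for no benefit I have reason to expect.

What I do need is equal treatment of the age groups. I'll use one serum lot, seed at the same density, process old and young marrow together, and exclude doublets before reading the ploidy peaks of CD41-positive cells. I'm keeping the usual medium, serum included, right up to harvest.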